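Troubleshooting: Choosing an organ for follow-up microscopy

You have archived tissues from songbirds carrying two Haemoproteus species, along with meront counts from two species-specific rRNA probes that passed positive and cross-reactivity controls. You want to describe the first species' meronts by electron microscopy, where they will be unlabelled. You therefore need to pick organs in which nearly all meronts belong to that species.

Establish how many meronts the probes account for before choosing. An organ can look almost pure because the second probe missed its targets there, even though it worked on control tissue. Ranking organs by A/(A + B), where A and B are the species densities, could lead you to describe the wrong parasite.

For every candidate block, hybridize a genus-wide probe to a section adjacent to the species sections, recutting the set if necessary. Count the same regions to obtain density G, and use duplicate genus sections to estimate sampling noise. Tabulate A/G, B/G and the unassigned fraction, 1 − (A + B)/G.

Rank organs by A/G, the minimum share of the first species, and select only those near one. If A + B clearly exceeds G, investigate the staining first. Do not divide unassigned meronts between the species. If large gaps persist, try probes against another rRNA region.

This calculation has not been validated and assumes that the genus probe detects both species equally. Check that probe against routine histology in single infections.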